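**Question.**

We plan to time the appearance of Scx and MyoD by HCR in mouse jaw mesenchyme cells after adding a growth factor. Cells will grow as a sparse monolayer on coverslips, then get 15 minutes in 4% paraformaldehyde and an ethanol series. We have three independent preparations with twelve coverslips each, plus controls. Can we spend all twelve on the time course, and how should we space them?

**Best answer.** Your schedule depends on believing the early negatives, and those can be false whenever a reagent has to travel through bulk material to its target. In fixed whole jaws, faint Scx goes undetected, probably for that reason, and MyoD seems to lead. That's why people date onset in embryos on fresh-frozen sections.

But such a barrier needs overlying tissue, and a sparse monolayer has none. Your cells meet the probe directly, after the same brief fixation and ethanol treatment that a section gets.

So yes, use all twelve. Take duplicates at six times, such as 0, 3, 6, 12, 24 and 48 hours. Image with constant settings, count each preparation as one replicate, and report when each gene first exceeds your controls.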